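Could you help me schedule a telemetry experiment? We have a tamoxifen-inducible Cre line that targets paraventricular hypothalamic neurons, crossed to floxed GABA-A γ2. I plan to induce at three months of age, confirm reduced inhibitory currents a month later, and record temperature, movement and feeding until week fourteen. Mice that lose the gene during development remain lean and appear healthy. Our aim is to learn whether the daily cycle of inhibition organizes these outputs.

Build the schedule around neuronal survival. Adult deletion can look successful after a month, then kill neurons by weeks eight to twelve, leaving you recording a lesion. Your developmental knockouts may have compensated, so they offer no reassurance.

1. Reserve brains at weeks four, eight, twelve and fourteen. Stain for cleaved caspase-3 and count neurons independently of any reporter. Include tamoxifen-treated Cre mice without floxed alleles. The evidence for degeneration is largely qualitative, and your induction may shift its timing.

2. Start telemetry before tamoxifen and record continuously. Compare when rhythms change with when degeneration begins. Changes after cell loss cannot be assigned specifically to signaling.

3. Make adult replacement your main test. Cross in a Rosa26 lox-stop-lox γ2 allele, so tamoxifen exchanges the native gene for a constantly expressed copy.

4. Check that protein stays level and near normal across four times of day, that inhibitory currents persist equally by day and night, and that neurons survive to week fourteen.

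Flattened outputs in those validated animals would support your hypothesis.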